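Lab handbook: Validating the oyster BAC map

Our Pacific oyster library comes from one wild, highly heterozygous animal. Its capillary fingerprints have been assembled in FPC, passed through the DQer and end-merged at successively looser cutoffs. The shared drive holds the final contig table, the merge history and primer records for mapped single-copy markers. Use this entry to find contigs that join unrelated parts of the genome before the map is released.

1. Rank contigs by questionable (Q) clones divided by total clones, starting above roughly 20%. Strong false joins from the initial build survive DQing with their Q clones, and merge audits miss them.

2. Test markers along those contigs, because Q content alone never justifies splitting. Two or more clones on each of two chromosomes confirm a chimera.

3. Split confirmed chimeras by hand if a stricter rebuild fails, since most may survive even 1e-60.

4. Compare confirmation rates with random low-Q contigs, because the threshold is tentative and other labs' results are mixed.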